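## Chilled blood does not hold neutrophils all day

Whenever blood travels or waits before neutrophils are isolated for live-cell assays, the delay can shape the result. In blood from healthy heifers held at 4°C, viability after isolation stays near 90% for three hours but falls to about 80% by six. By twelve hours, a third or more of the cells stain as apoptotic. Oxidative burst is also lower at six hours. Overall viability falls alike in acid citrate dextrose (ACD) and EDTA tubes, so switching between them buys no time. If you refrigerate morning samples for evening processing, you can mistake storage damage for a property of the animal.

## Why stored neutrophils lose viability

Neutrophils are short-lived, and they probably begin apoptosis while the blood waits. Storage may instead leave them fragile, so that they are damaged during Ficoll separation and water lysis. A short delay helps either way.

## Scheduling from the first bleed

Hold blood at a steady 4°C, start isolation within three hours of bleeding the first animal, and expect to lose only a few percentage points of viability. Keep blood tubes off ice, as cells can clump with direct contact. Record each tube's delay and balance it across treatments. This matters even inside the window. At three hours, bead phagocytosis reads a few points higher in percentage and roughly half again as high in fluorescence.

To check your schedule, process paired tubes from a few animals immediately and after your real journey and longest planned delay. Run your own assay alongside annexin V and propidium iodide staining. Exclude only debris, identify neutrophils with CH138A antibody and count double-negative ones as viable, because dye exclusion alone scores early apoptotic cells as alive. If results shift meaningfully, first try a shorter delay.

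## Where the three-hour limit applies

Three hours is a working limit, and the decline sets in somewhere between three and six. Human neutrophils keep less well at room temperature or 37°C. Don't assume that the timing carries over to gentler isolation, whole-blood assays, other species, or sick or lactating cows.

## When refrigerated storage is enough

Up to three hours at 4°C in either tube is adequate for viability. If bead phagocytosis is your only readout, longer matched delays may serve. The average percentage of bead-positive cells is near fresh values at nine to twelve hours, although that does not show that the cells are healthy.

When viability or oxidative burst matters, start isolation within three hours, and accept a longer delay only after your paired tubes support it.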